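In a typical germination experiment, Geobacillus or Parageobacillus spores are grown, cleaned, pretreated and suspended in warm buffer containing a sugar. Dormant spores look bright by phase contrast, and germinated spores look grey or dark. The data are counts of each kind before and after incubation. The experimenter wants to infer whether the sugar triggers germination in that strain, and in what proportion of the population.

A spore darkens in this assay only if its whole treatment history has left it able to respond. The observed fraction therefore reflects preparation as well as sugar.

Water washing leaves spores unresponsive. Ethanol activates them, and so does heat. Yet ethanol followed by heat, even with washing between, reduces germination to about 5% at best. After that sequence, responsive and unresponsive strains give practically identical counts, and counting more spores will not settle the question.

It follows that an informative assay uses exactly one activation. Take four-day spores grown at 55 °C. Either apply 50% ethanol for one hour at 25 °C and wash four times with water, or heat water-washed spores for 30 minutes at 100 °C and ice them.

Incubate for four hours at 55 °C with and without 100 mM glucose. Among n = 100–150 spores, the grey-plus-dark fraction p has standard error √[p(1−p)/n].

The mechanism is unproven and few strains have been examined, so verify the premise by comparing neither treatment, each alone and ethanol then heat.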